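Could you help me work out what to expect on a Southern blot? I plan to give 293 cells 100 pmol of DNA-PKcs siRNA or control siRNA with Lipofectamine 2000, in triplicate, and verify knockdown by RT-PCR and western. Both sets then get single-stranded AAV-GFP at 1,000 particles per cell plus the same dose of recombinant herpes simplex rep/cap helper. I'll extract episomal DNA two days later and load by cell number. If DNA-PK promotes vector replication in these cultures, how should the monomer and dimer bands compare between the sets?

The monomer and dimer bands are duplex replication intermediates, so their intensity per cell reflects how much vector DNA has been copied. The comparison depends on the two sets still differing in DNA-PK activity when that copying occurs.

Infection could itself alter that activity. Vector ends engage DNA damage proteins, and herpes simplex ICP0 can promote degradation of DNA-PKcs. Both sets receive the same viruses, however, so infection alone should not manufacture a difference. The realistic concern is that it narrows one by depleting the controls. To erase the effect, depletion would have to be nearly complete before much vector replication occurred. ICP0-mediated loss takes time and varies with cell type and dose, whereas the siRNA-treated cells begin infection already depleted. A smaller contrast is therefore more likely than none, although a western blot taken during infection is needed to establish its extent.

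Lipofectamine and duplex RNA can also stress cells or alter viral uptake, but the control siRNA shares those exposures. Loading by cell number compensates for modest differences in growth, and episomal extraction should recover these small DNA forms similarly from both sets. None of these steps is likely to reverse the comparison.

If DNA-PK promotes replication, both monomer and dimer bands should therefore be weaker after DNA-PKcs knockdown, at unchanged positions, with the dimer about twice the monomer length. They should remain detectable because knockdown is incomplete and promotion does not imply an absolute requirement. No particular fold change or shift in the dimer-to-monomer ratio follows from the hypothesis. Similar Rep levels would support an effect on vector replication itself, while unchanged bands would be inconclusive if the helper had also removed DNA-PKcs from the controls.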